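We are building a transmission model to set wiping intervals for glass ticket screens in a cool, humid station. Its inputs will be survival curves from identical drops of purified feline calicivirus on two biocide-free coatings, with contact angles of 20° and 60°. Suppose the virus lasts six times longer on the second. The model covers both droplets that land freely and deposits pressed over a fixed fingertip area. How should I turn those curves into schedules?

The natural first move is to give each coating one survival time and apply it to every deposit. That builds the spreading of your test drops into fingertip contacts, whose area is fixed. On plain glass, this virus persists according to its infectious units per wetted area. If, as seems likely, part of the 20° coating's advantage comes from thinning the deposit, your model would overrate it for touches and recommend too little wiping.

Measure footprints from photographs with a scale, and attach a density, concentration × volume / area, to each curve. Then apply the same dose and volume to equal marked areas on both coatings. Record drying times and check recovery just after drying. Density alone predicts about a twofold difference between these angles, so do not assume that the sixfold gap will vanish.

Use the original curves for freely landing droplets and the equal-area curves for touches, checking both with realistic soil. Keep both screens on the more frequent wiping schedule until those inputs are ready.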